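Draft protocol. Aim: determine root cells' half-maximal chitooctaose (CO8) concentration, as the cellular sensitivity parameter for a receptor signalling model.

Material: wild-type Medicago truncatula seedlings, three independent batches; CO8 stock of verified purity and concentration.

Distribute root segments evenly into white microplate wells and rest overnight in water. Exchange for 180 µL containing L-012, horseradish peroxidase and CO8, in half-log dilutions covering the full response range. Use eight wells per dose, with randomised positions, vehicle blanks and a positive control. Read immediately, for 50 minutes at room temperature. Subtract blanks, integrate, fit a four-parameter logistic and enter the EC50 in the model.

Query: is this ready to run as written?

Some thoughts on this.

The layout should give a reproducible curve. The overnight rest lets wound responses subside, randomisation handles position effects, and reading immediately catches the early burst. With blanks, three batches and a full dose range, I see little wrong with the fitting.

What gives me pause is treating that EC50 as a property of the cells, because this assumes they experience the concentration you pipetted. Verifying the stock settles only the starting value. At 10 nanomolar, for example, a well holds just 1.8 picomoles of CO8, and roots carry chitinases and other enzymes that can cut it into shorter oligomers, which are generally much weaker at triggering this burst. Exchanging the overnight water removes accumulated soluble enzyme, but leaves wall-associated activity and continued secretion, and wounding may raise both.

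Could the burst be quick enough to escape this? Perhaps partly, but it develops over minutes and you integrate for fifty. CO8 must also cross the cell wall to reach its receptors, so cleavage or binding there could lower the local concentration from the outset. Saturating doses could still give a convincing plateau while lower doses are depleted, shifting a tidy curve to the right. Your positive control and replicates wouldn't expose that.

I wouldn't yet enter this value as cellular sensitivity. I think overestimating the half-maximal concentration is a substantial risk, though I can't say by how much. First run a pilot near the apparent EC50, measuring intact CO8 by LC-MS over the reading period in wells with and without roots. Alongside it, repeat the curve with substantially less tissue in the same volume. If CO8 persists and the EC50 holds, proceed, treating it as an effective tissue value for the oxidative burst. If either changes, include ligand loss in the model and regard the nominal EC50 as a likely upper bound.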